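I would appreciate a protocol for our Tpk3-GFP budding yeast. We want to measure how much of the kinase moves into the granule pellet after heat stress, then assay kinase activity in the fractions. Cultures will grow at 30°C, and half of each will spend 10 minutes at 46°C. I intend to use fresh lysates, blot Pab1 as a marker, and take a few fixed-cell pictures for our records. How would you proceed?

Fresh lysates are the right material. The case that needs special handling is mild heat: after 30 minutes at 37°C, Tpk3-GFP shows foci in fixed cells but no native pellet enrichment, and crosslinking before lysis is needed to detect it in that assay. Your treatment is 10 minutes at 46°C, where Tpk3 is enriched natively. Fixing the cells before fractionation is unnecessary, could add artefacts, and could inactivate the enzyme you want to assay.

1. Divide each culture, heat one half as planned, and keep the other at 30°C. The unheated half tells you how much Tpk3 sediments without stress.
2. Remove the small samples for your pictures and fix them in separate tubes. Harvest, wash and lyse everything else unfixed, keeping it cold and handling both halves alike.
3. Clear the lysates at 2,000 × g for 10 minutes at 4°C to remove unbroken cells and debris.
4. Spin the cleared lysates at 10,000 × g for 10 minutes at 4°C. Save the supernatants and resuspend the pellets in a recorded volume.
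5. Set aside part of each fraction on ice for the kinase assay before adding denaturing sample buffer to the rest.
6. Blot both fractions for Tpk3-GFP, Pab1 and Pyk1. Confirm that Pyk1 stays soluble, as a check against general carryover of cytosol.
7. Calculate the Tpk3 pellet-to-supernatant ratio, allowing for the share of each fraction loaded, and compare heated with unheated cells.
8. Run the activity assays promptly on the reserved material, with your usual specificity controls, and relate activity to the amount of Tpk3 present.

Describe the outcome as heat-dependent pellet enrichment, since sedimenting alongside Pab1 does not prove that the two occupy one granule. Use the native preparation for both the blots and the enzyme measurements.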